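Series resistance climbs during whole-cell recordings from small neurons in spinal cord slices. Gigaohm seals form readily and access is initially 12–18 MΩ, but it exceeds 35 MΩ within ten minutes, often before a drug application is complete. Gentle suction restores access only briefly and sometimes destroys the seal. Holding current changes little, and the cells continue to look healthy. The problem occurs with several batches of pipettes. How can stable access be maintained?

The likeliest cause is membrane resealing across the tip, given the steady holding current and brief recovery with suction. Use slightly wider, shorter-tapered pipettes, around 4–5 MΩ if the cells tolerate them. Break in fully with brief suction pulses, then vent the line so that no negative pressure remains. When access starts rising, try very slight positive pressure, since further suction can draw cytoplasm or the nucleus into the tip.

Drift is the next candidate, as a few micrometres matter on a small soma. Compare images at break-in and five minutes later. If the tip has moved, secure the tubing and replace worn holder seals. If the cell has moved, anchor the slice better and steady the flow, especially during solution changes. Recovery on repositioning the pipette points to drift.

If neither helps, try fresh internal solution, filtered at 0.2 µm, kept on ice and about 10–20 mOsm below the ACSF. The fallback is perforated patch with amphotericin B at about 200 µg/ml, which takes 15–30 minutes to give higher but often steadier access resistance.

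For the drug experiments, prime the lines to shorten delivery, monitor a 5 mV test pulse every sweep, and exclude recordings with more than about 20% change, because rising resistance can mimic inhibition.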